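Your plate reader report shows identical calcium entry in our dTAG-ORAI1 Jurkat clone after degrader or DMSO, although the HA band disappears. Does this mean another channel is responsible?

No, not on that evidence. ORAI1 carries most store-operated calcium entry in Jurkat cells, so my best bet is that functional ORAI1 remains. Losing the HA band only shows that the tagged protein has fallen below detection.

These are the possibilities, in the order I'd check them:

- An untagged allele or product survives. Genotype across the insertion site and sequence all alleles. If the tag is N-terminal, the shorter ORAI1 beta isoform can start downstream of it and escape degradation. You would need a fully edited clone or a C-terminal tag. If the construct was added as a transgene, confirm that endogenous ORAI1 was knocked out.
- A small tagged pool is enough. Relatively few channels can give a large calcium signal. Compare 4 and 24 hours at 100 and 500 nM degrader, and use a lysate dilution series to establish your blot's detection limit.
- The assay is saturated. Fluo-4 can plateau despite a substantial drop in influx. Compare initial slopes at lower external calcium, ideally with Fura-2, and finish with ionomycin to check for headroom.
- The clone is already impaired in DMSO. If the tag compromises ORAI1, both arms could be equally defective. Compare their absolute entry rates with parental cells. If both are low, try an independent clone or move the tag.
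- ORAI2 or ORAI3 contributes. This becomes worth pursuing with knockdowns once the first four are excluded.

For the next plate, deplete stores with 1 µM thapsigargin in calcium-free buffer for about ten minutes, then add back 0.2, 0.5 or 2 mM calcium. Run parental cells and the clone, each with DMSO or degrader, and keep degrader present during dye loading. Include wells without thapsigargin and wells pretreated with a CRAC inhibitor, such as 10 µM Synta66.

A difference appearing only at low calcium points to saturation or spare channel capacity. Entry that the inhibitor still blocks is probably ORAI-mediated, although that won't identify the paralogue. If the signal resists inhibition, check for dye leakage or an addition artefact before invoking another channel.

Provided the clone's entry matches parental cells, the deciding experiment is an ORAI1 knockout in this clone. If entry collapses, ORAI1 was escaping degradation.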